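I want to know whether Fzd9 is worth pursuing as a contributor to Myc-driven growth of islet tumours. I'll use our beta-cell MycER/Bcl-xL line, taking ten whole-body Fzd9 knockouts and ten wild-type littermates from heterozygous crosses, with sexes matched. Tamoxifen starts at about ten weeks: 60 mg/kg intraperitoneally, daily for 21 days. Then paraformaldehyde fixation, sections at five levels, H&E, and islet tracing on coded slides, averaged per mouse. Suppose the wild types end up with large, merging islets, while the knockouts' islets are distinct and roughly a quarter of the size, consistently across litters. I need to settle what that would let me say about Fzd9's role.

Since the knockout is lifelong, the first thing to consider is whether those mice simply start with smaller islets. To explain your result entirely, their islets would need to begin at about a quarter of the normal area, roughly an eighth of the volume, and then expand just as much as the wild types. That would be a striking developmental defect, and nothing you describe suggests one. A modest baseline difference is possible, but it would adjust the size of the effect without removing it. Having fewer islets would not in itself make each one smaller. A few uninduced mice of each genotype would put a number on this.

Merging also affects the measurement, because several neighbouring wild-type islets may be traced as one. That could inflate the fourfold figure, but the merging itself reflects expansion that the knockouts lack, so it does not threaten the direction. Total islet area as a fraction of pancreatic area, taken from the same slides, would give you a measure unaffected by where you draw the boundaries.

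With a difference this large and consistent among matched littermates, you could say that Fzd9 is needed for full Myc-driven islet tumour expansion in this model, and it would be well worth pursuing. A whole-body knockout and one endpoint would not tell you whether it acts within beta cells, whether it is a direct Myc target, or whether it supports proliferation or survival. I would next stain the existing blocks for MycER, Ki67 and cleaved caspase-3, then use beta-cell-specific deletion to locate the requirement.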